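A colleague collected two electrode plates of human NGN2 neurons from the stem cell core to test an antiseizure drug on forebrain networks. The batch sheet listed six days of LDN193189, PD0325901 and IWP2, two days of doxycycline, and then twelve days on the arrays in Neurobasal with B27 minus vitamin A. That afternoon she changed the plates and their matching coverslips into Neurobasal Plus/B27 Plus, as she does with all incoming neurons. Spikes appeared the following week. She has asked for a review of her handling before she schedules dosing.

Her handling was sound, and she should carry on. Plus medium threatens forebrain identity when NGN2 neurons meet it immediately after induction and replating. At that stage it can raise HOXA1 and lower TBR1 in cells that go on to fire anyway. The batch sheet shows that these neurons had already spent twelve days in retinoid-free medium. By a week after replating, moving to Plus has little effect on gene expression, so she had no reason to wait longer or to order a new batch.

The remaining work is routine.

1. She should keep the cultures in Neurobasal Plus/B27 Plus with her normal maturation additives, replacing half the volume every fourth or fifth day.
2. She should file the core's quality records, which ought to show PAX6 and FOXG1 with little SOX10 before induction.
3. She should use the coverslips for ordinary batch acceptance. About four cells in five should stain for FOXG1 and for TBR1, and HOXA1 and PRPH should be low. CUX1/2 and BRN2 are poor substitutes, because unpatterned NGN2 neurons express them too.
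4. She should record weekly, always at the same time after a feed. Without astrocytes, spikes typically emerge about two and a half weeks after replating, which fits her observation, and firing peaks near day 40.
5. She should book dosing for around week seven if network bursting is her endpoint, since a five-week culture may still be changing.
6. She should take a baseline from every well, distribute drug and vehicle across both plates, and compare the changes from baseline.

The best switching day for activity has not been established, so her weekly recordings should decide when the plates are ready. In her report, she can describe the cells as forebrain neurons once the markers pass, since that label is better supported than a specifically cortical one.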